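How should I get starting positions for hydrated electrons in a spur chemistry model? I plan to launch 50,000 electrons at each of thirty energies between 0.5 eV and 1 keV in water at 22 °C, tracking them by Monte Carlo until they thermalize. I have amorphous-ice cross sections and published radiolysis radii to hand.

Most people would run the ice tables, then scale the elastic values to match radiolysis. Unscaled, they send slow electrons too far for that benchmark. Scaled, they still fit low and high energies poorly.

Liquid-derived elastic mean free paths, paired with their angular distributions, fit better overall. Convert them through σ = 1/(nλ), where n = 33.4 nm⁻³.

Findings vary among labs, so change only the elastic input and test both sets against photoinjection distances, radiolysis radii and high-energy ranges. Keep ice if it fits all three. If it overshoots and liquid data improve matters, generate your positions with those.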